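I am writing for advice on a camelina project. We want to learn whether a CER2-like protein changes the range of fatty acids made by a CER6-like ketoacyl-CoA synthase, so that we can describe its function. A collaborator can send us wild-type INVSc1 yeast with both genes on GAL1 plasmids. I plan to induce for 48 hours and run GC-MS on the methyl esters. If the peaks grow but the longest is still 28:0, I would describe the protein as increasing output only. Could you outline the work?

The usual approach is to induce once with galactose and take the last peak as the pair's limit, but that limit can depend on how the yeast was grown and the genes expressed. This is known for maize, where GL2 or GL2-LIKE with ZmKCS5 or ZmKCS6 merely boosts existing fatty acids under your protocol, yet produces 30:0 with the GPD promoter, glucose and a 72-hour harvest. Camelina proteins may or may not follow suit, and you can find out starting with the strain on offer.

First, assemble matching strains carrying empty vectors, the synthase alone and the CER2-like gene alone. Stay with wild-type INVSc1. An elongase mutant might look cleaner, but haploids without ELO3 do not support extension by the maize pairs.

Next, add a trace of 30:0 standard to a spare portion of control material and make sure your analysis picks it up. For every sample, write down both how much very long chain fatty acid it holds and how far the series reaches.

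Then induce all four strains and harvest at both 48 and 72 hours. If only the pair makes a longer product at either time, you have shown extension. Keep GAL1 and use that harvest time.

If neither harvest shows it, move both genes behind GPD on high-copy plasmids and rebuild the controls in the same host. Grow them in selective glucose medium at 30°C for 72 hours. Copy that whole regime, since the maize difference has not been traced to any one of promoter, sugar or time.

Finally, base your description on the outcome. If either regime gives a longer product missing from every control, confirm it in a second wild-type diploid and describe the protein as helping to extend chains. If both give only larger amounts, report that it increases output in yeast, with no extension detected under either regime.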